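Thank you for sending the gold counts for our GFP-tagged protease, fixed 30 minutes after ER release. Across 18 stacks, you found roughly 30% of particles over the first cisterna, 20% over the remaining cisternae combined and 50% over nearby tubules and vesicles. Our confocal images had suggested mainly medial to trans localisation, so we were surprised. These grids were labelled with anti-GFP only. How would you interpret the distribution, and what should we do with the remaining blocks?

My best reading is two pools, one still arriving at the cis cisterna and a larger one awaiting exit in the TGN. Confocal can't resolve individual cisternae and would blur these into your medial to trans signal. Anti-GFP alone can't establish polarity, though, so the tubules could be on the cis side. TGN accumulation is also debated and may not hold for your protease, so check both.

1. Double-label sections from the remaining blocks for GFP and GM130 using 10 and 5 nm gold, with a second set for GFP and a TGN marker.
2. Recount about 30 oriented stacks across several cells, separating cis and trans tubules. Report percentages as well as normalising to membrane length. Count tubules just beyond the last cisterna as TGN, since one marker can miss parts of it.
3. Keep a block in reserve, and add 45 and 60 minute samples. A shift towards the TGN as the ER empties supports transit, while persistent cis label suggests retention.

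Meanwhile, clathrin-coated buds in the existing micrographs may identify the trans side.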